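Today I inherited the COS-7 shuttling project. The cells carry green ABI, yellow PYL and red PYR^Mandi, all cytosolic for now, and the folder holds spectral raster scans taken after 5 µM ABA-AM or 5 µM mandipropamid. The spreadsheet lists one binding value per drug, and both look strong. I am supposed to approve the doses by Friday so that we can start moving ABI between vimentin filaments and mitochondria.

What stands out is 5 µM ABA-AM sharing a cell with a receptor engineered from an ABA receptor. At that concentration PYR^Mandi can pick up some ABI, and PYL won't compete it all away. One value per drug can't show this.

I'll extract the two missing pairs from cells with all three intensities within threefold. The quantity I need is max(Gij/Gi, Gij/Gj), the cross-correlation amplitude over each autocorrelation amplitude, scaled between that day's unlinked and tandem controls. A meaningful diffusion fit will mark weak binding, while noise that won't converge gets zero. I expect a little PYR^Mandi binding with ABA-AM and nothing detectable for PYL with mandipropamid.

Then comes the real fix, which is stepping ABA-AM down. About 200 nM should hold the stray binding under 10% and still recruit to PYL, though the evidence is slim enough that I want to see it myself. I'll approve a dose once the anchored constructs show ABI gaining colocalization at the PYL site with little gain at the other.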